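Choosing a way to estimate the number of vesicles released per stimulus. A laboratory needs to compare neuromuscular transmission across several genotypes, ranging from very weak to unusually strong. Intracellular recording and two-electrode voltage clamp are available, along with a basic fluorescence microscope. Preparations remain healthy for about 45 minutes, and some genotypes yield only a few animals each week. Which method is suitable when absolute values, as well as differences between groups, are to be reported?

Use two-electrode voltage clamp, and divide the mean evoked current by the mean miniature current in the same fibre. Clamping avoids nonlinear summation, which makes voltage recordings underestimate strong genotypes most, so one method covers the whole range.

Hold all genotypes at the same potential, typically -60 to -80 mV, with identical temperature and near-physiological calcium. Record two minutes of miniatures, aiming for at least 100, then 20 to 30 responses at 0.1 to 0.2 Hz. Weak genotypes may need 100 stimuli, with failures included in the average. At roughly ten minutes per fibre, expect two or three fibres per preparation. In vertebrate muscle, block muscle action potentials (µ-conotoxin GIIIB in mouse) and avoid curare, which hides the miniatures.

Calculate the ratio from charge as well as peak amplitude, because dispersed release lowers the peak. Monitor the actual voltage and reject cells that escape by more than a few millivolts. Check also that miniatures stand clear of the noise, since missing small ones lowers the estimate.

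In some hyperexcitable fly mutants, miniatures probably contain several vesicles, which also lowers the estimate. Tetrodotoxin or calcium removal may not restore their size. If a strong genotype has enlarged miniatures, lower its calcium, without tetrodotoxin, until about 80% of stimuli fail, and collect about 100 successes, mostly single vesicles. If the first amplitude peak above the failures is smaller than the miniatures, divide your normal-calcium response by that instead.

The alternatives have narrower uses:

- Failure counting gives an independent check in weak genotypes. Quantal content is the natural logarithm of (trials divided by failures), assuming Poisson release. It works best below about three quanta, with 200 or more trials and reliable nerve excitation.
- Intracellular voltage recording is quicker and adequate for responses below about 5 to 10 mV. It is also the fallback for fibres that cannot tolerate two electrodes, although large responses then depend on a correction.
- Variance-mean analysis can separate release probability from the number of sites, but needs several calcium concentrations, which is difficult in 45 minutes.
- Basic fluorescence imaging will not give absolute release, but staining afterwards lets you relate it to terminal size.

Practise on wild types before using scarce animals, interleave genotypes blind, and treat the animal as the replicate. Report evoked and miniature values alongside quantal content and recording conditions.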